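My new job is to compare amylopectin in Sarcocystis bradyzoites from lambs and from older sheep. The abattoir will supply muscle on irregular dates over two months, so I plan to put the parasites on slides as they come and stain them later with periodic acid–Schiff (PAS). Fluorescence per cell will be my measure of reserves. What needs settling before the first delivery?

Above all, I need one way of preserving every slide. A jar of methanol in the freezer is tempting, but purified Toxoplasma cysts from mouse brain fluoresce less with PAS after fixation and storage in methanol at −20 °C than after paraformaldehyde and cold buffer. Their trend over infection survives. If my parasites behave similarly, changing preservation between deliveries could create a false age difference.

The effect isn't established for Sarcocystis, so I'll check it on one amylopectin-rich preparation spread over replicate slides. Half will get 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, followed by PBS at 4 °C. The rest will be fixed and held in cold methanol. After equal storage, I'll stain them together, photograph them at one unsaturated exposure and ask whether mean intensity differs more between methods than between replicates.

Paraformaldehyde and refrigerated PBS will be my starting choice. I'll finish the check before collecting the real series, then give lamb and adult samples identical handling and never pool readings across fixatives.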